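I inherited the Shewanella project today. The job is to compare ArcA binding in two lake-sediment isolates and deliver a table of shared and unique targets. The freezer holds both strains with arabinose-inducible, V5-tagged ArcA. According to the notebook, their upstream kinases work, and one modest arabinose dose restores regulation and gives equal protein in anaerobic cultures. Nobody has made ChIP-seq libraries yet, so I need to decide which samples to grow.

Those blots tell me nothing about how much ArcA is phosphorylated. That fraction might differ around fivefold, and either isolate could then appear to lack sites it really shares.

I'll grow both at the notebook dose and at four times that dose, verifying that protein increases. Each condition gets parallel ChIP replicates, with untagged and uninduced controls. I'll also run chilled, unboiled lysates on Phos-tag gels beside a heated aliquot, dividing shifted signal by the sum of both bands.

With common cutoffs, passing at either dose in each isolate will mean shared, though my table will show both doses. Counting peaks could mislead me, since poorly phosphorylated protein sometimes gives more. Instead I'll plot each site's enrichment, promoters apart from the rest, and read the plots against phosphorylation. Weak peaks rising with induction over identical DNA would suggest a global activity difference.

This approach rests on narrow, correlational evidence, and other groups' findings are mixed. Before labeling anything unique, I'll loosen the enrichment cutoff and map binding in a kinase mutant of the more phosphorylated isolate.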